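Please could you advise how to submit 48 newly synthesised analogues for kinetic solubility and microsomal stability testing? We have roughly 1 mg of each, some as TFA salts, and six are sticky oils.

Submit them as 10 mM stocks in DMSO, which is the usual format for both assays. At a molecular weight of 400, 1 mg makes 250 µL, and 30 to 50 µL normally covers both. Get the lab's submission form first, as it will specify volumes and containers, and they may prefer to dissolve the samples themselves.

Confirm identity and purity by LCMS, ideally 95% or better, then add dry DMSO directly to each vial to avoid transfer losses. For the TFA salts, calculate the volume from the salt's formula weight, stating the number of equivalents and whether it is measured or assumed. There is normally no need to make the free base, as both assays are buffered.

The oils are the likeliest to give inaccurate stocks. If you don't have a reliable net weight, transfer each in a volatile solvent to a vial tared on a balance reading to 0.01 mg or better, and dry to constant weight. Quantitative NMR will settle any doubtful concentration. Check that everything has dissolved, and dilute stubborn samples to 5 mM, clearly flagged.

Send a spreadsheet with compound and batch IDs, structures, parent and salt weights, purity, concentration, volume and tube or well position. The parent formula matters because they use it to set up the mass spectrometry. Ship frozen in well-sealed polypropylene tubes or plates, and keep the remainder in aliquots at -20 °C.

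I'd request solubility in pH 7.4 phosphate buffer at a top concentration of 100 or 200 µM, with 1 to 2% DMSO. For stability, typical conditions are 1 µM compound and 0.5 mg/mL liver microsomes with NADPH, sampled over 45 to 60 minutes, in human and your intended animal species. Ask for half-life, intrinsic clearance and a control without NADPH. If money is tight, screen at a single 30 minute point and follow up the best. Include a previously tested lead so you can compare across batches.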